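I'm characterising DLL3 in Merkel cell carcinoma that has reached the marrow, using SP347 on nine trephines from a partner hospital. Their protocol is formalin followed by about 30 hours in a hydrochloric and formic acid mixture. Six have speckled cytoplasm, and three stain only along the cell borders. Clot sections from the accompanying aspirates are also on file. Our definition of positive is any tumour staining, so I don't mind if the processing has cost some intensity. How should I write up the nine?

Write up six as positive and three as "indeterminate, possible decalcification artefact". Your definition would help only if fading were the sole error. That long in strong acid can also put an SP347 signal on the membranes of cells with no DLL3, and an any-staining rule turns that straight into a positive call.

First confirm the reagent and timing for each trephine, and tabulate cytoplasmic and border staining in separate columns. The six with granular cytoplasm have the expected appearance, though you should note that their strength may be underestimated. The other three remain unresolved however widespread the border staining is. Calling them negative would also be unsafe, since real signal could have disappeared.

Then request their clot blocks. If these contain tumour and were formalin-fixed without decalcification, stain freshly cut sections and use those results. Recutting the trephines will not help.

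Nobody can yet give you a false-positive rate for marrow. To check the hospital's protocol, send replicate negative, low and higher-expressing material through it and compare with formalin-only counterparts.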